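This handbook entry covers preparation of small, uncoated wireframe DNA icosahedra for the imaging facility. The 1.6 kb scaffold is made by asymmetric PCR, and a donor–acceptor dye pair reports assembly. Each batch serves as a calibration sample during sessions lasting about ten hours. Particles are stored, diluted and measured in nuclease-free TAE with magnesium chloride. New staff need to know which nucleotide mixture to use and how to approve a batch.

Particles bound for serum benefit from a scaffold made with about 15–20% α-thio-dNTPs, with higher shares risking misfolding. These particles only ever meet nuclease-free buffer, so there is no enzymatic attack to resist, and the standard preparation is correct.

1. Use 200 µM of each ordinary dNTP. Phosphorothioate linkages would add cost without a useful benefit here.
2. Amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. The primer imbalance favours the single strand needed for assembly.
3. Gel-purify the product, pooling reactions as necessary. This removes primers and double-stranded material.
4. Anneal 20 nM scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂. Excess staples help fill every binding site.
5. Examine the batch by gel and microscopy, because a dye pair reports on only one part of the structure.
6. Record E = 1 − I_DA/I_D from donor intensities with and without acceptor. Approve well-formed batches whose value stays steady for the length of a session.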